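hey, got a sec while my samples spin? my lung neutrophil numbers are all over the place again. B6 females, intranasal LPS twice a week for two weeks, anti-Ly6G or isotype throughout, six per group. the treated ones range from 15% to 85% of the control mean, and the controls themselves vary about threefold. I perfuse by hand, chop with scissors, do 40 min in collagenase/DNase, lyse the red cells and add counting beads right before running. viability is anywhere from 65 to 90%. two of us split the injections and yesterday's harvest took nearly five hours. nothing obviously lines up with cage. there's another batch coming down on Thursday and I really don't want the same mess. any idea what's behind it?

My best bet is that depletion is wearing off in some mice, on top of uneven LPS delivery and cell recovery. 1A8 is a rat antibody that depletes B6 mice rather poorly, and by week two they can make antibodies against it while LPS drives out fresh neutrophils. That wouldn't explain your controls, though.

- For escape, count blood neutrophils before dosing, around days 3 and 7, and at harvest. Injected 1A8 masks surface Ly6G, so use intracellular Ly6G or gate CD11b+ Ly6C-intermediate, Siglec-F-negative cells, checking side scatter. Have each injector dose half of each group.
- For LPS delivery, use one operator, consistent isoflurane depth and a fixed 40 to 50 µl volume. Keep the interval from last dose to harvest identical, say 24 hours, staggering doses if needed.
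- For processing, five hours and 65% viability suggest you're losing neutrophils. Alternate groups in batches of four, digest promptly, keep lysis to one or two minutes and hold cells on ice afterwards. Late beads miss earlier losses, so also count an unwashed aliquot of digest.
- For perfusion, patchy flushing leaves lots of vascular neutrophils. Give 2 to 3 µg of fluorescent anti-CD45 intravenously three minutes before culling and exclude labelled cells, or at least standardise at 10 ml through the right ventricle.

While those spin, plot yesterday's counts against harvest order, viability and injector. If B cell counts rise and fall with neutrophils, suspect recovery. On Thursday, take blood from every mouse, because high counts in both blood and lung point to escape, whereas uniformly depleted blood points to the lung end.

If it is escape, try 25 µg of 1A8 daily plus 50 µg of anti-rat kappa (MAR 18.5) every other day in the next cohort, or shorten depletion to the week that matters most. Save some plasma too, so you can test for anti-rat IgG without using more mice.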